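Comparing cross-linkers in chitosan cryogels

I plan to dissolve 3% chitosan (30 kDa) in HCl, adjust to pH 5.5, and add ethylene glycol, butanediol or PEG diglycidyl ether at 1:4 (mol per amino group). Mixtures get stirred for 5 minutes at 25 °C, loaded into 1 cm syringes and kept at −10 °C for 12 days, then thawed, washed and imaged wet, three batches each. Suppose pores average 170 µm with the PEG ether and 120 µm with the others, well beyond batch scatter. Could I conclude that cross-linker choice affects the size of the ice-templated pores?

Cryogelation was developed with monomer and polymer solutions that stay liquid until frozen, then cross-link in the concentrated channels between ice crystals. It relies on freezing being faster than gelation, and on the resulting walls retaining their shape after thawing.

The first concern is therefore that cross-linker added at room temperature could set the chitosan early and obstruct ice growth. That can happen with a fast reagent such as glutaraldehyde, but epoxides react slowly and need unprotonated amines. At pH 5.5, roughly nine in ten of chitosan's amino groups are protonated, and short 30 kDa chains need appreciable reaction to form a network. Gelation should take many hours to days, whereas mixing takes five minutes and a 1 cm syringe should freeze within roughly tens of minutes of nucleation. Cooling slows the reaction further, so even some supercooling leaves a wide margin. Cross-linking will occur mainly around established ice during the 12 days.

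The second concern is that wet pores reflect swelling as well as the original crystals. Explaining 170 versus 120 µm entirely that way would require about 1.4 times the linear expansion, or nearly three times the bulk volume. Some difference is plausible, but one that large is unlikely and would be obvious from the diameters of the washed cylinders.

Yes, the result would support the conclusion that cross-linker choice affects the size of the ice-templated pores, with the PEG ether giving pores about 40% wider in the hydrated gels under these conditions.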